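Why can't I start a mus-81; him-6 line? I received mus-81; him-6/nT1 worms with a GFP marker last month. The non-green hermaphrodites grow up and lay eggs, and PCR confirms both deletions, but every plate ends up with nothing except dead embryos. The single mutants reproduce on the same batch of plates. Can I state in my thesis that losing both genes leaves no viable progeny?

Plates like yours typically arise when this double is taken from nT1 parents. The balancer can affect apparent viability even after it has segregated away, so correct PCR results and further counts won't settle the question. Build mus-81/hT2; him-6 with GFP-marked hT2, pick non-green L4s from green mothers, and score the fraction of their eggs that hatch. Expect roughly 15–20%. The cause is unknown and background may play a part, so confirm by propagating and genotyping survivors. For now, your thesis should attribute the zero to nT1-derived animals and say that the balancer may contribute.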